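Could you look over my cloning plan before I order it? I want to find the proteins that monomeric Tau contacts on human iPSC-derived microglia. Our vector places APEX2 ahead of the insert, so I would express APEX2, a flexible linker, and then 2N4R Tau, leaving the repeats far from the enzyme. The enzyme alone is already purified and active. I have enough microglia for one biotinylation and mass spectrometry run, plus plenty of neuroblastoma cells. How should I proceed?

Order Tau with APEX2 at its C-terminus too, and expect that to be your working probe. Your current design may not bind cells at all. Keeping the repeats clear is insufficient, apparently because a bulky enzyme hides a membrane-binding region near Tau's N-terminus. You cannot count on the linker to prevent this.

Before touching the microglia, compare the two fusions and free APEX2 on your neuroblastoma cells. Apply each at 50, 100, 200 and 400 nM in serum-free medium for 30 minutes at 4 °C. Wash cold, then immunoblot the retained protein beside the inputs. Subtract the free enzyme signal from each fusion's signal, and keep the construct whose remainder climbs with concentration. Masking is unproven and the effect has been examined in few conditions, so let your own curves decide.

Then label the microglia using that construct, biotin-phenol and peroxide, and look for enrichment over free APEX2. Verify hits through co-immunoprecipitation with enzyme-free Tau, binding to purified ectodomains, and uptake after knockdown.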